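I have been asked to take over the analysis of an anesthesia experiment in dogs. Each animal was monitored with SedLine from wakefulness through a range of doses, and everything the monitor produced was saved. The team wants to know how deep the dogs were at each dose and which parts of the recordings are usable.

Artifact percentage alone cannot answer either question. Heavy suppression sometimes gets flagged without movement and sometimes barely registers. Average artifact at peak suppression seems to exceed awake values under sevoflurane but fall below them under isoflurane and propofol, though the evidence is scant and the reason unknown.

I will therefore check each dog's raw trace, suppression ratio and muscle activity first, even where artifact is low. Nearly flat stretches with quiet muscles and acceptable impedance stay in as probable suppression. Cutting them would make the dogs look lighter than they were.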